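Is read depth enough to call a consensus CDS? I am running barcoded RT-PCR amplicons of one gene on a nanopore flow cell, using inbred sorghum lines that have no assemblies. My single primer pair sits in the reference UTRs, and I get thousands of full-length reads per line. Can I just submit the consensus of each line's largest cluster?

**Best answer:** Your reads come from molecules that have already competed in PCR. Even an inbred line can splice duplicated first exons onto shared downstream exons, and differing 5′ UTRs can make those transcripts amplify very unequally. Your primer may therefore choose the largest cluster, whatever the depth.

Amplify every line separately with two non-overlapping 5′ UTR forward primers, one near the start codon and one farther upstream, keeping your reverse primer. Barcode the reactions separately. If they disagree, or another coding variant recurs, sequence the genomic locus and upstream region to place each form before submitting.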